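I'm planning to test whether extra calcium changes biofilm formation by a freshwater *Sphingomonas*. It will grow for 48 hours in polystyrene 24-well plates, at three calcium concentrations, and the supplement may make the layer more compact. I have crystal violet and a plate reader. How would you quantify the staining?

**Reply.** You'll have to get something off a surface whose character your treatment may alter. How a substance divides between solid and solvent depends on the solid, so the liquid you analyse can misrepresent what was there. Chemists meet this with fluorinated pollutants: an acetone wash that leaves them on a standard cartridge strips them from certain magnetic particles, probably because the binding differs, and the final extract reads falsely low.

Your overlooked portion would be on the plate itself. If compact layers grip dye more firmly, the customary ethanol extraction would understate their staining and could erase a calcium effect. That's only a suspicion for your organism, but it is easily tested.

In pseudomonad biofilms, ethanol leaves treatment-dependent amounts of crystal violet behind, even when replicates agree beautifully. So elute for an hour in enough ethanol to cover the stain, transfer the liquid and read it at 570 nm. Then give the same drained wells an equal volume of 10% acetic acid for an hour, and read that against its own blank. Include every calcium level, and compare both sets of readings.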